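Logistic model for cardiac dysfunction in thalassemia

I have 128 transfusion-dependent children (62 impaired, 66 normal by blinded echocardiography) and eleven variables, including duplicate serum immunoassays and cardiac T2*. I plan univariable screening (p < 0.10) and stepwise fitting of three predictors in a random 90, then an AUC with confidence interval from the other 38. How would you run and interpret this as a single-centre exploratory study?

My first thought is how much room there is to fit noise. The training set will contain about 44 impaired children, which sounds comfortable for three predictors, but the search covers eleven. Screening and stepwise selection will favour variables that were lucky in those 90, inflating their coefficients and the training AUC.

Does that optimism reach the reported AUC? It would only do so if the other 38 children influenced the model. Provided that screening, cut-offs, imputation and fitting all use the 90 alone, chance patterns there give no advantage in the test set. Overfitting may produce a poorer model, but the held-out AUC will measure that model fairly.

Precision is the larger limit. With about 18 impaired and 20 normal children, I roughly estimate a standard error of 0.07 for an AUC of 0.80, giving a 95% interval of about 0.65 to 0.95. That can distinguish useful discrimination from chance, but cannot separate a fair model from an excellent one, or reliably show a small gain over T2* alone.

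I would therefore run it as planned. I would average the assay duplicates to one value per child, make a single split stratified by outcome, and keep predictors continuous, deciding beforehand on log transformations for skewed markers and T2*. No echocardiographic measurement that defines impairment should be a candidate. I would then freeze the three-predictor equation, apply it once to the 38, and report the AUC with a DeLong or bootstrap interval. Bootstrapping the whole selection procedure would be a useful supplement, showing how often each variable is chosen.

I would interpret the result as an honest but imprecise estimate of how well this model identifies existing echocardiographic dysfunction in similar children at your centre. The three variables would be promising candidates, with external validation needed before clinical use.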